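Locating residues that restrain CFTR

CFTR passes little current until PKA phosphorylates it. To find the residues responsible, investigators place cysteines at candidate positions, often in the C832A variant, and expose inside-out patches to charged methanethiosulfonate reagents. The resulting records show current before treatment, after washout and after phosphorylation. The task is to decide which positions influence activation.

Begin by putting C832A itself through the entire experiment. It is a reactive channel in its own right: MTSET increases its current some two to three times, both before and after phosphorylation, and 50 µM MTSES causes deep inhibition that washing cannot reverse. Judging a mutant solely against its own baseline therefore produces false positives. Support for these effects is narrow and reports conflict, so verify both locally.

For parent and mutants alike, record three minutes or longer in 1 mM ATP. Bring the MTSET response to a plateau, starting at 50 µM and checking whether more is needed. Wash in ATP, then supply 75 nM PKA. Express the leak-corrected, modified current relative to the initial current (F) and to the final PKA current (A). The latter is less vulnerable to baseline noise.

A position is responsive only when its F is significantly greater than the parent's. An enduring threefold gain is uninformative, whereas responsive positions can reach roughly ten- to twentyfold. To explore negative charge, replace MTSES with separately validated aspartate or glutamate substitutions.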